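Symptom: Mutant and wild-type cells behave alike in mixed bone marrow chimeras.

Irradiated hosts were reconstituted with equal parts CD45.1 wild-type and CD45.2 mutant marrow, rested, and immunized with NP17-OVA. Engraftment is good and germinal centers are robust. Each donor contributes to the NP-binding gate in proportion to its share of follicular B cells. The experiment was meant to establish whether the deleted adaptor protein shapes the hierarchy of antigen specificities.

Most people would first build more chimeras to gain power. That preserves two faults. The heavily loaded antigen lets NP binders all but shut out OVA binders, so a steeper hierarchy is hard to see. In addition, donor proportions reveal whether mutant cells beat wild-type cells, and can stay level even when a gene affects immunodominance.

Fix the immunogen first. Screen lower substitution levels in wild-type animals, reading day 8 germinal centers with an NP probe and fresh OVA tetramers. Split the sample if both carry PE. Look for a batch where OVA binders are ahead, usually around three NP per protein, and one where NP binders are ahead, around nine. Reject any batch whose trailing population is lost in background.

Give each chosen batch to intact mutants and controls, and score every spleen as the normally leading frequency divided by the trailing one. A steeper hierarchy means that opposite specificities gain with the two batches. If the same one always gains, examine naive precursors. Follow up with B cell-specific deletion, which may reproduce only part of the effect.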